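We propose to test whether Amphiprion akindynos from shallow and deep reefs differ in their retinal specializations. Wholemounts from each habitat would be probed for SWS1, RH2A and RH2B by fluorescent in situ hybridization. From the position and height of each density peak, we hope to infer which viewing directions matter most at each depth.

At any retinal location, labelled density L equals actual density D times the share p that gets recorded. Hence:

L(deep)/L(shallow) = [D(deep)/D(shallow)] × [p(deep)/p(shallow)].

This isolates biology only when the shares match. That is unsafe to assume, because hybridized retinas of this species can label patchily, vary more and generally give lower densities, by a margin still undetermined. Labelling could therefore mimic or mask a depth effect.

To remove dependence on labelling, use probes only to assign SWS1 to single cones and both RH2 opsins to double cones. Compare habitats by counting those shapes in fixed, unhybridized retinas.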